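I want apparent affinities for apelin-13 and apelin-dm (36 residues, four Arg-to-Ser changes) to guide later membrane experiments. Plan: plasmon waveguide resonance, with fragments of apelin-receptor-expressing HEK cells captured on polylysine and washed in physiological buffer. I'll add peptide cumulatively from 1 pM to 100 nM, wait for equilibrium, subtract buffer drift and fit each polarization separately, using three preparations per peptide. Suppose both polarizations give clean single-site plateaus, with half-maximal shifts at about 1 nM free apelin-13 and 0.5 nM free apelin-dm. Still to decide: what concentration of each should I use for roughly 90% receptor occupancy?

For single-site binding, occupancy equals the free concentration divided by the sum of that concentration and the dissociation constant. Reaching 90% therefore takes nine times the half-maximal concentration.

The main question is whether the shifts reflect the receptor, since the instrument also senses peptide bound to lipids, other proteins or the coating. To mislead here, such binding would have to supply much of the signal and saturate near 1 nM. Adsorption of small cationic peptides to membranes in physiological salt is usually far weaker and would keep rising through 100 nM, while polylysine tends to repel them. Clean plateaus in both polarizations, at a concentration typical of apelin receptor binding, make this explanation unlikely. Membranes lacking the receptor would confirm the assignment.

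Depletion does not distort these estimates, because they are given as free concentrations. It would matter later only if the receptor concentration approached the nanomolar range, in which case extra peptide would be needed to cover the bound amount.

Use about 9 nM free apelin-13 and 4.5 nM free apelin-dm, conveniently rounded to 10 nM and 5 nM. Each gives roughly 91% occupancy at equilibrium under comparable membrane and buffer conditions.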